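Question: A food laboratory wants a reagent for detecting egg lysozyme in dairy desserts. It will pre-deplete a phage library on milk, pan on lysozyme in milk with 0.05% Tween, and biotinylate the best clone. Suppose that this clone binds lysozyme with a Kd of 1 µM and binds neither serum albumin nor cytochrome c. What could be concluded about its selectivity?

Model answer: Both controls are unrelated to the target, so rejection of related proteins rests entirely on depletion with a crude mixture. That can leave cross-reactive clones behind, perhaps because a protein presents different surfaces in a mixture and when purified.

The result argues against general stickiness and simple charge attraction. However, milk contains α-lactalbumin, which shares lysozyme's fold, and a clone selected this way can bind it as strongly as lysozyme. Egg-free desserts might then test positive.

Selectivity therefore remains unproven until the blocker's homologue is tested, particularly if milk-only wells give high phage ELISA signals. Titrate against purified bovine α-lactalbumin, of recorded calcium state, and lysozyme, using doubling concentrations from about 0.08 to 10 µM. Keep orientation and fitting identical, include the parent scaffold, and report Kd(α-lactalbumin)/Kd(lysozyme). A ratio near one disqualifies the clone for this use.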